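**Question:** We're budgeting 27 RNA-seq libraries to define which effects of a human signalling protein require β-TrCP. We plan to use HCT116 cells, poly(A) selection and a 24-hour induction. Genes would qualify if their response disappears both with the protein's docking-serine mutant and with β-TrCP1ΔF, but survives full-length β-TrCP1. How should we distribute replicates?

**Best answer:** Before counting replicates, notice that you're intersecting two lists produced by obstructing one site. An overlap filters out errors peculiar to each method, but keeps those they share. Any gene controlled through another partner of those serines could respond to both mutation and ΔF, whatever full-length receptor does. Your list would be motif-dependent, and might overcount ligase targets at any replication.

This may not affect your protein. The precedent is HIV-1 Vpu, on which labs conflict, so check directly, and don't treat survival after siRNA as independence.

I'd use three backgrounds: parental, β-TrCP1/2 double knockout, and knockout with receptor restored. Give each one empty vector, wild-type protein and serine mutant, in biological triplicate, making 27 libraries. Calculate responses against each background's own vector samples, and call a gene ligase-dependent when the wild-type response collapses to the mutant's in the knockout and reappears with add-back.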